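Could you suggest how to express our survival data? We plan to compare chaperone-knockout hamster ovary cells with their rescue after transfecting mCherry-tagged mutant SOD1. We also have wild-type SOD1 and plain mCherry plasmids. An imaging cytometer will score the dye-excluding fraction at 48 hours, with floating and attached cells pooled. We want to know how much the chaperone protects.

Losing detached dead cells would be the common concern, but pooling covers it. What catches my eye is that both available references impose a burden themselves. A reference already pushed towards the outcome leaves less difference to see. Likewise, an hour's warming to inactivate a yeast mutant's protein can suppress stress granules in the normal comparison cells too, concealing the mutant's defect.

If making any extra protein kills your knockout, dividing by either control will understate both its vulnerability and the rescue.

Such selective control toxicity occurs in proteostasis-deficient fibroblasts, so test for it in your cells. Give each line all three plasmids separately, plus wells with reagent but no DNA. Divide every viable fraction, controls included, by that line's reagent-only fraction. Adopt mCherry as the baseline only if it scores near one in both lines. Otherwise, report all three reagent-normalised values.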